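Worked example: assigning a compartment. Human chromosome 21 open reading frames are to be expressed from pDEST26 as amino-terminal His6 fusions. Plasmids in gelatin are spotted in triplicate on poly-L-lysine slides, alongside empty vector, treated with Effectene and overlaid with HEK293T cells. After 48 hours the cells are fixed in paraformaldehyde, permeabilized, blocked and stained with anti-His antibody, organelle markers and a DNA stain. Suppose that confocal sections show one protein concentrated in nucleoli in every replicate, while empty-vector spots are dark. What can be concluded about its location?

Cells settling on each spot take up the plasmid beneath them and make its protein, so the anti-His signal shows where that fusion accumulates. The dark empty-vector spots show that the staining depends on the insert, and confocal sectioning places the signal within the nucleus, at the nucleoli, rather than in cytoplasm above or below it.

Could the amino-terminal tag have sent the protein there? A tag at that end can mask a mitochondrial presequence or interfere with a secretory signal peptide, and the usual result is protein left in the cytosol or spread through the cell. Concentration in nucleoli requires binding to nucleolar RNA or proteins, commonly through stretches rich in arginine and lysine that work at internal positions. Six histidines are mostly uncharged at cellular pH and do not supply such a signal. To mislead us, the protein would need both an amino-terminal signal for another compartment and its own affinity for nucleoli, as a basic mitochondrial ribosomal protein might have. That uncommon combination would usually be apparent from its sequence, and nothing given here suggests it.

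The protein can therefore be assigned to the nucleus, and specifically to the nucleolus, as expressed in HEK293T cells at 48 hours. Agreement across the three spots shows that the pattern is reproducible, and overlap with a nucleolar marker, in the regions that stain weakly for DNA, identifies the compartment.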